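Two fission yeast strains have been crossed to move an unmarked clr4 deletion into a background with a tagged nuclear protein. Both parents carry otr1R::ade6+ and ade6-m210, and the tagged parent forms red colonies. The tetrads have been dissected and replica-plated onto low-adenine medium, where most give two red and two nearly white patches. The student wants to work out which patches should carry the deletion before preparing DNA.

The picking rule follows from how the color arises.

1. Cells short of Ade6 activity accumulate an intermediate of adenine synthesis, which forms a red pigment when adenine is scarce.

2. Heterochromatin keeps the functional ade6+ copy at otr1R largely silent. Because the endogenous copy is defective, a spore with normal silencing grows into a red patch.

3. Deleting clr4 removes H3K9 methylation and releases the reporter. More Ade6 is made, and less pigment accumulates.

4. The final shade also depends on the endogenous allele. With ade6-DN/N, clr4∆ remains distinctly pink. Choosing the whitest colonies in that background can miss complete heterochromatin loss and favor chaperone or transcription mutants, or cells that cannot make pigment. There, one picks pinks matching clr4∆.

5. Here both parents carry ade6-m210, so every spore inherits that allele. With it, clr4∆ is faint pink to nearly white, and the difficulty in step 4 does not arise.

6. A single deletion segregates two to two, which agrees with the two pale and two red patches in a tetrad. The ordinary reading therefore holds, and the nearly white patches are the expected clr4∆ progeny.

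The student should go ahead and pick the pale patches from complete tetrads, restreak them to single colonies, and test for the deletion and the tag by PCR. A red sibling makes a useful control for the intact gene.

The evidence on shades is qualitative, and results differ among laboratories. To check it locally, the student can put both parents on the same low-adenine restreak plate and grow it for four days at 30 °C. The chosen progeny should look like the clr4∆ parent. Those that do, and that pass both PCR tests, are ready to freeze.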